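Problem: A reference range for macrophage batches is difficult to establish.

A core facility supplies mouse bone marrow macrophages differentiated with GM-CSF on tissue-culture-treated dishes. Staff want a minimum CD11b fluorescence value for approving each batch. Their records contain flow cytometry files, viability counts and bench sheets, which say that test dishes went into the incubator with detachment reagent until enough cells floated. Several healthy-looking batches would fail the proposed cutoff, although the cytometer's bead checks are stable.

The telling detail is the open-ended warm incubation. Even Accutase lowers CD11b staining under warm digestion, so your cutoff could reject good batches.

Rebuild the range from fresh dishes. Give each ten timed minutes of room-temperature Accutase, collect loose cells in cold medium with 10% serum, gently scrape the remainder into cold PBS, and pool. Never warm or prolong the digestion to free stubborn cells.

Because supporting evidence is limited, confirm that intensity matches parallel dishes scraped after 15 minutes in EDTA on ice before fixing any cutoff.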